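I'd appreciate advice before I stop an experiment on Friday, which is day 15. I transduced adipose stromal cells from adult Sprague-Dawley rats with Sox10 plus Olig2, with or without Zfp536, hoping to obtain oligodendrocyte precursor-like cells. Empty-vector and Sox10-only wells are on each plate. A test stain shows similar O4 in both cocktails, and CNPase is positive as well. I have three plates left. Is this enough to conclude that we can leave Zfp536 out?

Not yet, so keep those plates growing. Sox10 is sufficient for O4 and proliferation in cells that remain incompletely converted, so similar O4 says little about Zfp536. CNPase is present before transduction, as are O1 and some MBP and MOG. Day 15 is also too soon, because the earliest converted cells emerge in weeks three to four.

Continue transgene expression in serum-free medium with EGF, bFGF and PDGF-AA. Fix one plate at four weeks and another at six, using 4% paraformaldehyde for ten minutes. Stain nuclei and myelin-associated glycoprotein (MAG), which untreated cells lack and converting cells acquire surprisingly early.

Threshold on the empty-vector wells and image each well completely. Count cells that combine MAG with a compact soma and branches, divide by intact nuclei, and multiply by 100. Compare both cocktails with Sox10 alone, noting colony counts and Sox10-positive fractions because growth contributes.

Support for this readout comes from one laboratory, so verify that MAG is rare in both controls. Check the better cocktail for Schwann markers and axon ensheathment before adopting it.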